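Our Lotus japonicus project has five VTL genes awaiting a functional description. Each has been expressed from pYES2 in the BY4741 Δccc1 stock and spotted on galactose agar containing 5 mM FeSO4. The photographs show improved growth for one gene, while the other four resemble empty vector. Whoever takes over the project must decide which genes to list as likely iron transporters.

Such blank spots can arise from an inactive protein, but also from the host: BY4741 can hide VTL rescue that is visible in the W303 derivative DY150. One successful gene does not show that weaker ones were detectable.

1. **Mark the four negatives as inconclusive in BY4741.** Picking new transformants would leave the background unchanged.
2. **Transfer those plasmids to DY150 Δccc1 first.** The effect is only sparsely documented, and this checks it directly for our genes. Start future candidates there too.
3. **Remake the controls in DY150.** Use empty vector in parent and mutant, and VIT1 and the successful Lotus gene in the mutant, so that comparisons share one host.
4. **Plate fivefold dilutions on synthetic galactose agar without uracil, at 0 and 5 mM added FeSO4.** Everything should grow on the former. Titrate the iron if the latter barely separates the controls.
5. **List genes that outperform empty vector on iron.** Even partial rescue supports cytosolic iron removal.
6. **For the remainder, lower the iron and examine protein levels and location.** Failure still cannot exclude transport in Lotus.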